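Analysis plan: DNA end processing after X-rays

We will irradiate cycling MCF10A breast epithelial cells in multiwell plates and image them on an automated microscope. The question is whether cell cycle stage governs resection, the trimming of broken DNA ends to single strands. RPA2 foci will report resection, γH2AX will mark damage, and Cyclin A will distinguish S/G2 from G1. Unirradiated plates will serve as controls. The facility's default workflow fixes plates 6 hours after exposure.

A result drawn only from the default plate could declare resection independent of stage after an early difference had already faded. In U2OS and RPE-1 cells whose ribosomal DNA is cut using I-PpoI nuclease mRNA, resection is largely an S/G2 event for 2 hours and emerges in G1 by about 4. That timetable is not established for X-rays or MCF10A, so we will measure our own.

Plates irradiated together will be fixed at 0, 1, 2, 4 and 6 hours. The outcome will be RPA foci at γH2AX sites per damaged cell, split by Cyclin A status. Unirradiated cells of matching status will supply the background. Wells depleted of the resection factor CtIP will test whether the foci, including late ones in G1, represent resection.

We define the early sample as the first in which both groups show damage and either exceeds RPA background. If its gap between groups lasts to 6 hours, we will accept the default workflow. If the gap contracts, the early sample will be primary, with late G1 signal reported as a separate outcome.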